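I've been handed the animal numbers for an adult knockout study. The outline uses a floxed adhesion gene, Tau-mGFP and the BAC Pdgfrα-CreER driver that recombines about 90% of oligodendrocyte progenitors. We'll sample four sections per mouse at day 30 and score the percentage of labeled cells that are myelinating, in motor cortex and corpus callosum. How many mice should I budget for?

Any power calculation takes for granted that I can count the denominator. Here that rests on a performance figure borrowed from the same driver with a different reporter. Such figures don't necessarily transfer, because the two alleles together determine which cells become visible.

The clean labeling of this line, Kang's, is with Rosa26-YFP. Crossed to Tau-mGFP, it yields GFP so extensive that progenitors and new oligodendrocytes can't be picked out at day 7 or 30, whether after four doses or one. I know of this from just one laboratory, and the neuronal explanation remains a guess. But extra mice won't rescue a percentage that I can't score.

I'll budget in three parts. First comes a small pilot with the weaker Rivers Pdgfrα-CreERT2 driver at both times, with vehicle and Cre-negative animals, which should show countable cells and give a rough variance.

Next comes the Rivers tracing cohort, sized with the mouse as the unit. Labeled progenitors will be in the denominator, so I'll assume control values near 20% myelinating in cortex and 60% in callosum, and allow for dilution by incomplete deletion.

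Last comes a confirmation cohort using Kang without Tau-mGFP, on 0.2 mg/mL EdU water from day 7 for about 24 days. I'll power that one on the density of EdU-positive, CC1-positive cells.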